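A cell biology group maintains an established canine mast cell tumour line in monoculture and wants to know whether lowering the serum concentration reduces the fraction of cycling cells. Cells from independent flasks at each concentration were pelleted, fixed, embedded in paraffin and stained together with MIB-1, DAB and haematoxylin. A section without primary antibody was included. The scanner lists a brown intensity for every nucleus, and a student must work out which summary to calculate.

A brown nucleus arises when antibody binds Ki-67 in a cycling cell and the detection enzyme deposits DAB there. Nonspecific deposits can also look brown, and a colour threshold accepts both. The right summary follows from which cells are present.

Let a section contain T tumour nuclei, of which a fraction p score positive. Let it also contain G other nuclei, of which a fraction q score positive. The program finds pT + qG positives among T + G nuclei, so the measured fraction is

f = (pT + qG) / (T + G).

Subtracting the quantity we want gives the bias:

f − p = G(q − p) / (T + G).

If the other cells are unstained, q is zero and they dilute the score. In inflamed mast cell tumour biopsies, granulocytes often stain weakly while p is low, so q can exceed p and inflate it. Dividing positives by area A gives (pT + qG) / A, which still contains the unwanted term. That is the reason for counting only strong nuclei per mm² in such tissue: it probably removes much of qG, at the cost of some true positives.

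These pellets come from a monoculture, which has no granulocytes or reactive stroma. Thus G = 0, the bias vanishes, and f = p. The ordinary labelling index is the right summary.

1. Outline well-preserved pellet, avoiding folds and debris.
2. Set one threshold above background, guided by the control section and clearly negative nuclei.
3. Inspect overlays to confirm that touching nuclei are separated.
4. Count all positive nuclei, whether pale or dark.
5. Calculate 100 × positives / total nuclei for each pellet.
6. Compare serum concentrations with independent flasks as the replicates.

A strong-only density would omit cycling cells here and would also vary with how tightly each pellet was packed.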